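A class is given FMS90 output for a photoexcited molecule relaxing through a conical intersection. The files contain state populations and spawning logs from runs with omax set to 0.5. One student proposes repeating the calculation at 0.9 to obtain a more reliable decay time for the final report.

The recorded populations change when amplitude moves into functions spawned on another state.

1. What decides whether such a function is kept? Its overlap magnitude with its parent must exceed omax at birth, and its overlaps with the existing basis must fall below omax after back-propagation.

2. Would the proposal improve reliability? No, it could exclude useful functions for being too unlike their parents, delaying decay. Likewise, 0.1 could exclude them as duplicates.

3. What belongs in the report? The class should give the 0.5 result, checked from identical starting points within 0.4–0.6.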